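Why would a well-placed guide fail to edit RNA? Certain editors remove a methyl mark from a distance, so you aim beside it. But a version with just the catalytic domain can need its guide directly over the mark, possibly because that domain holds RNA poorly.

And why would a solid-looking printed gel be so soft? You estimated its stiffness from castings of the same ink. Printing in a particle bath probably leaves pores, and the estimate can be over tenfold high. Each time, you endowed a new case with the old one's performance.

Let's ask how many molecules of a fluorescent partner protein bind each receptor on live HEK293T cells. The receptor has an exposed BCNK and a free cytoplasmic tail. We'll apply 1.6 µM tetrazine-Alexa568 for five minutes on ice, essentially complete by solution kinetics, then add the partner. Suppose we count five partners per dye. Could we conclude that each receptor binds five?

Look at where the denominator comes from. Solution chemistry is serving as our long-reach editor or our casting, and we have awarded its performance to a cell surface. Every receptor that stays dark inflates the ratio.

The size of that error has to be learned by measurement. In this system, a burst of one or two minutes can be followed by a very slow rise, leaving about 20% labeled. Ordinary one-to-one binding would then look like five-to-one. The glycocalyx may hinder the dye, but that is unproven, and other labs' results are mixed.

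So check, without trying to force saturation. Warmer or longer staining adds little, and more dye can harm cells. Put eGFP on the tail, in a channel distinct from the partner's. Calibrate brightness per molecule, using BCNK-reacted dye, and divide the eGFP count by 0.8 for dark copies. Measure the labeled fraction, and multiply your five by it before claiming any stoichiometry.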